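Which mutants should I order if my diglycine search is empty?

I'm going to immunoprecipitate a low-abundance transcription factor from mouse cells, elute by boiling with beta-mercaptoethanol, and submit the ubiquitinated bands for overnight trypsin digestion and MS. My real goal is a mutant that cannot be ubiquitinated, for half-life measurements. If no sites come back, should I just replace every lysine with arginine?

Best answer: Hold the order, because that mutant could still be ubiquitinated on cysteine, serine or threonine. Mercaptoethanol cleaves cysteine thioesters, and heat and long incubations near pH 8 cause serine ester loss. Abundant E2 conjugates remain identifiable after boiling and in-gel digestion, but your sample is scarce.

Elute in thiol-free SDS at room temperature, adding TCEP if necessary, and avoid iodoacetamide. Bring along charged UbcH5c and UbcH5c C85S as thioester and ester controls, and blot portions of everything with and without boiling. Search all four residue types for +114.0429 Da, allowing charges three and four.

Failed controls mean that the preparation needs work. If only your factor fails, compare Arg-C Ultra plus Lys-C for three hours at pH 5 and 37 °C, although a gain for diglycine is unproven.

If that is empty too, use SILAC to find unmodified peptides depleted from the ubiquitinated bands. Judge candidate mutants by recovery of the peptide ratio, since other residues can keep total ubiquitination unchanged. Build your half-life constructs around the residues that these measurements implicate.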